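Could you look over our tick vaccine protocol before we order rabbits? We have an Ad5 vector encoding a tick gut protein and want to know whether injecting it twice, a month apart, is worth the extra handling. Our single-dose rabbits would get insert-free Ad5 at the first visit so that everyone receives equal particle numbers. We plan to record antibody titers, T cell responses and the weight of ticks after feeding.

Your main single-dose group should get buffer at the first visit. Insert-free Ad5 raises immunity to the carrier, and in mice this usually cuts or erases antibody and CD8 responses to a protein subsequently encoded by it. If rabbits behave similarly, your design will oversell the extra injection.

1. Randomize rabbits to vaccine/vaccine (A), buffer/vaccine (B), insert-free/vaccine (C) and buffer/buffer (D), keeping vector doses, route and dates alike. D establishes normal tick feeding.
2. Bleed before the second visit and confirm that A and C have anti-Ad5 antibodies.
3. Judge the extra injection by A − B, using mean log titers. This divides into the carrier's effect, C − B, and the tick protein's contribution, A − C.
4. Give C − B its own confidence interval and two-sided test for each of antibodies, T cells and tick weight.

Step 4 matters because mouse findings may not transfer to rabbits, and even those conflict across labs. Antibodies can occasionally go up, for instance against epitopes on the capsid fiber or, without a known explanation, Friend virus antigens.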